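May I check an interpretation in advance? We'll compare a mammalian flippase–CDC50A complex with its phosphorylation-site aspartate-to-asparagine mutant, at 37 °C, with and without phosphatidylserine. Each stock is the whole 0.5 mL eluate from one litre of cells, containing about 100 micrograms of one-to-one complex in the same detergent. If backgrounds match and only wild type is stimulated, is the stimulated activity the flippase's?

You're reading a mechanism from one mutant, which misleads when the change quietly disables something else as well. A mutation in the regulator YAP, for example, weakens two partnerships, so the better-known partner gets credit for the other's work.

For flippases, the concern is abundance. In yeast Drs2p–Cdc50p, D560N sharply reduces expression of both subunits, and so would deplete any accompanying contaminant. The dephosphorylation mutant E342Q, with its normal yield, is preferred there.

That ambiguity needs a shortage, and your equal cultures give equal amounts of assembled complex. Your aspartate mutant is therefore a sound control. Assay equal volumes, subtract each lipid-free rate from the rate with phosphatidylserine, and, if only wild type responds, report that difference as the flippase's activity.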